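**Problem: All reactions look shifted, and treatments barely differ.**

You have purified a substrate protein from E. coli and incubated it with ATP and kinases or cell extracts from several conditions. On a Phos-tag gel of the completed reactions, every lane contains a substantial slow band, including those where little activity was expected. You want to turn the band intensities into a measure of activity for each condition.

**Possible cause:** The bacteria may have phosphorylated your substrate, even if it has no kinase domain. Endpoint lanes cannot separate that phosphate from what your reaction added. The frequency of this problem is unknown, so check every batch.

**Fix:** Run substrate alone, with and without phosphatase. If it has a phosphatase-sensitive slow band, dephosphorylate the batch, unless your kinase needs a priming phosphate. Repurify to remove the phosphatase, then repeat the assay with a time-zero sample, since some shift may remain. Calculate slow/(slow + fast) and report only its increase from time zero.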